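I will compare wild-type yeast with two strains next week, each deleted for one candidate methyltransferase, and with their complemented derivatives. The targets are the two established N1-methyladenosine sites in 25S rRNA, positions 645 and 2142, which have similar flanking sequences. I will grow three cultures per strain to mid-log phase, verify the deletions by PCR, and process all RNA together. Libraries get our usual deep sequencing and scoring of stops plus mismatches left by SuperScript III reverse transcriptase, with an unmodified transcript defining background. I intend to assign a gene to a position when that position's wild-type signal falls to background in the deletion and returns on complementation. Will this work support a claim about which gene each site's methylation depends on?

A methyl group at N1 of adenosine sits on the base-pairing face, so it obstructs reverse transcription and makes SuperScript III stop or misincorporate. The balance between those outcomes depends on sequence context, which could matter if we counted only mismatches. We count both, although any molecule copied correctly through the methylated base will still escape us. Similar flanks do not guarantee that this fraction matches between sites, so a weaker signal need not mean less methylation. Does our claim rely on such a comparison? It does not, because we ask whether the signal at one position disappears and returns across strains. Even an inefficiently detected site can answer that, provided its wild-type signal exceeds the background we are already measuring.

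The remaining alternatives are well covered. Harvesting at the same growth phase and handling all the RNA together limit incidental differences, while three cultures show whether a loss is reproducible. PCR confirms each deletion, and complementation separates its effect from unrelated mutations or damage to a neighbouring gene.

We can run the experiment next week unchanged, with good confidence that loss and restoration will identify the gene each site requires. That establishes the dependence we intend to claim, whether or not the protein acts directly.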